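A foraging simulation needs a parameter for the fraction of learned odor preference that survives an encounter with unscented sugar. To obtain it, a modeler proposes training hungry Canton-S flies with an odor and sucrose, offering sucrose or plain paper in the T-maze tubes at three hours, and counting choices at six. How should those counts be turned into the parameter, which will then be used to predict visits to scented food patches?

Work forward from the counts to see what the parameter measures.

1. If a flies choose the rewarded odor and b choose the other, the preference is (a − b)/(a + b). Averaging two groups with opposite odors rewarded balances innate bias and gives one replicate.

2. Let M be the mean preference left at six hours after ordinary forgetting and handling. Plain-paper controls estimate M.

3. Let k be the fraction still expressed after the sugar encounter. Sucrose-fed flies then score kM, so k is the sucrose mean divided by the control mean. Controls must clearly remember for this ratio to be useful.

4. The ratio removes influences shared by both groups, but the effect of sucrose itself depends on the container. In hungry Canton-S, sucrose in maze tubes leaves approach intact, giving k near one. Sucrose in a housing-type agar vial gives k below one, sometimes near zero. The proposed design would therefore tell the simulation that free sugar changes nothing, however many flies were counted.

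5. Add a vial measurement. Starve flies for 16–20 hours and train at 23°C and 60% humidity. At three hours, transfer them in parallel to 25 ml vials containing 3 ml of 1% agar, lined with either dried sucrose paper or plain paper. Leave out odors, because a novel one prevents the decline.

6. After five minutes, return the flies to sugar-free agar, and test at six hours. Aim for ten replicates per condition in both tubes and vials.

7. Calculate k separately for each container, and resample whole replicates to obtain its interval. Apply it to expressed preference in the model, since a learned neural response persists an hour after the meal.

Because the decisive property of the vial is unresolved, neither value can simply be assigned to a natural food patch. Use the vial estimate for encounters that weaken preference, use the tube estimate for those that don't, and run the simulation with both.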